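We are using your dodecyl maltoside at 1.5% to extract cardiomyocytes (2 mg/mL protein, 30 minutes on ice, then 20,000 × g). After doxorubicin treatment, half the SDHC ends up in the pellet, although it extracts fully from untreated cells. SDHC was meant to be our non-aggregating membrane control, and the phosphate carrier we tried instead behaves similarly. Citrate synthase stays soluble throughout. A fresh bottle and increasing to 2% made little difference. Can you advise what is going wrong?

Try sonicating in the detergent before the spin. After mild extraction alone, membrane proteins from stressed mitochondria can pellet in easily dispersed material, even when they extract fully from untreated cells. That's my first bet, though it needs testing with doxorubicin.

Detergent is unlikely to be limiting, since you already have 7.5 g per gram of protein and neither fresh nor extra detergent helps. Doxorubicin binds cardiolipin and promotes oxidative damage, so any inner membrane protein may be an unreliable control. Citrate synthase is a matrix enzyme, so its release shows that mitochondria opened, but not that their membranes dissolved.

Split treated and untreated lysates and sonicate half of each, starting with eight 5-second pulses on ice without foaming, then spin identically. Ideally, check that a known aggregating protein still pellets. If SDHC is released, keep it as your control and sonicate all samples, though release can't distinguish loose aggregates from unextracted membrane.

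If it stays, consider aggregation or oxidative crosslinking, then altered membrane that resists dodecyl maltoside, followed by trapping in the contracted myofibrils of dying cells. To distinguish these, split a washed, treated pellet and re-extract for 30 minutes in your usual buffer alone, with 50 mM DTT, with 1% Triton X-100 plus 0.5% deoxycholate, or with 0.6 M KCl. Extract a fifth portion in 2% SDS at room temperature. Respin and blot both fractions, warming samples only to 37°C because boiling aggregates hydrophobic proteins.

Release by DTT points to disulfide crosslinks, while release only by SDS supports aggregation. Either could be a real treatment effect, but repeat with 20 mM N-ethylmaleimide at harvest to exclude disulfides formed during lysis. Release by Triton and deoxycholate favors resistant membrane, so switch all samples to that mixture. If salt or buffer alone works, suspect trapping, and rinse off dead cells, homogenize more thoroughly and add that wash.

If you still need a replacement control, try TOM20 or VDAC, validating it in treated cells and remembering that it reports only on the outer membrane. Keep citrate synthase for lysis and carryover, and express each protein's pellet signal against its own input. Call your target aggregated only if its excess pellet signal survives sonication. If every membrane protein still shifts, use a lower dose or earlier time point to see whether your target moves first, before calling its aggregation selective.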